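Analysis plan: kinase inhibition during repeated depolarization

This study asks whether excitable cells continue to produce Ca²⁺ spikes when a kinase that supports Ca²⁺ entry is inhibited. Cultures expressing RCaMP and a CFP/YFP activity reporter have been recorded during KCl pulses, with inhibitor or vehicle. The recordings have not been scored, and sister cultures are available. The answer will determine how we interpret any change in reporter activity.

Spike occurrence will be decided from YC-Nano50, co-expressed with RCaMP in sister cultures. These will lack the activity reporter because it also occupies the cyan and yellow channels. RCaMP alone cannot establish absence: with a Kd near 1 μM, it may miss small rises that YC-Nano50, at about 50 nM, readily detects.

Sister cultures will receive the original pulse schedule with vehicle or inhibitor, present before the first pulse and in every wash. We will normalize the background-subtracted yellow/cyan ratio and red intensity to their baselines. Both must follow every pulse in vehicle. A spike is defined as a reversible, pulse-locked ratio increase exceeding those from buffer-only exchanges.

A response in YC-Nano50 alone will be reported as persisting spikes, missed by RCaMP and measured in parallel cells. Two flat traces will be reported as no detectable spikes only after we confirm that YC-Nano50 is unsaturated at rest.

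We will not infer equal amplitudes from similar peaks, since YC-Nano50 saturates and buffers Ca²⁺. Support for this approach is limited and uncalibrated, so our own controls must pass first.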